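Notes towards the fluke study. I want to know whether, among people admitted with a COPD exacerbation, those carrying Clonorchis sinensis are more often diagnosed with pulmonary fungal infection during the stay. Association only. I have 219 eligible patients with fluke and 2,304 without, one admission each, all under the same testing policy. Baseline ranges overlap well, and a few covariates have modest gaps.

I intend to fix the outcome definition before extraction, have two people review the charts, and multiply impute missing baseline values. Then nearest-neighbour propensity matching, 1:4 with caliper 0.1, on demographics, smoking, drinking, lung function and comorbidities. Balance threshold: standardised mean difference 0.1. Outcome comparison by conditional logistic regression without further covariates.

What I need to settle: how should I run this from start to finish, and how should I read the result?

The main thing that could mislead you is unequal opportunity for diagnosis. A shared testing policy removes the obvious route, so carriers would need substantially more testing or longer stays in practice. Tabulate both, but I would not expect them to dominate. Residual confounding, for example by rural exposure or prior steroids, limits causal interpretation without invalidating your association. Losing carriers during matching could change whom the result describes, but with about ten potential controls each and good overlap, losses should be small.

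Your plan is sound. Fix the outcome definition, including how you separate infection from colonisation, and keep reviewers unaware of fluke status where possible. Create around twenty imputed datasets, including exposure, outcome and all matching covariates in the imputation model. Within each, estimate the propensity score from baseline covariates and match up to 1:4 without replacement, specifying the caliper as 0.1 standard deviations of the logit score. Keep sets with fewer than four controls. Check that standardised differences are below 0.1, weighting for set size, and revise the score model if necessary before comparing outcomes. Then fit conditional logistic regression in each dataset and pool the log odds ratios and variances by Rubin's rules. With good balance, further covariates are unnecessary.

Report the numbers matched, weighted infection percentages, and the odds ratio with its 95% interval. An interval above one means that carriers are diagnosed more often than comparable non-carriers admitted with an exacerbation. An interval spanning one means that no association was demonstrated, and its width shows how large an effect remains plausible.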